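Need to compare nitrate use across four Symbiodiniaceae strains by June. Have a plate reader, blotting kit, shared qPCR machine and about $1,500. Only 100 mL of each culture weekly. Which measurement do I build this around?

Build it around nitrate disappearance from the medium, expressed per cell. It measures use directly and should cost a few hundred dollars, whereas antibody binding can differ between strains and transcripts often track activity poorly.

1. Acclimate all strains to the same light, temperature and nitrate medium, and use them in exponential growth.

2. Gently pellet and wash the cells, then set up three 15 mL cultures per strain at about 200,000 cells/mL in medium with 50 µM nitrate. The 880 µM in standard f/2 would hide small changes. Include a cell-free control.

3. Starting at the same time after lights on, take 0.5 mL at 0, 2, 4, 6 and 8 hours. Spin and freeze the supernatants, and count cells at both ends.

4. Measure nitrate with the vanadium(III) chloride Griess assay at 540 nm, making standards in your medium. Subtract nitrite, measured without vanadium.

5. Calculate uptake from the linear decline, and repeat in three or four separate weeks as your true replicates.

Use the first week to find a density that removes about half the nitrate. Measure cell diameters too, since larger cells can take up more simply through size, and keep bacteria low because they also consume nitrate.

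If you need evidence of incorporation into biomass, spend the remainder on a small nitrogen-15 experiment analysed by an isotope facility.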